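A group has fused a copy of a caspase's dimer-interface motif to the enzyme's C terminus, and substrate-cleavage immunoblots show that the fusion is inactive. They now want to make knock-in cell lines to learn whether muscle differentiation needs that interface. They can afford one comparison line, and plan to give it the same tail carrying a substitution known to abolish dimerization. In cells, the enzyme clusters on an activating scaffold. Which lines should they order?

**1. Could the planned comparison mislead them?**

Yes. In a dimer, the substitution damages both partners. A mutant tail faces an intact site at high local concentration and may inhibit fully, making a real differentiation defect resemble a fusion artifact.

**2. Won't clustering displace that tail?**

Not necessarily. Whatever strengthens partner binding may strengthen tail binding too.

**3. What should they order?**

They need native-tail and scrambled-tail lines, with composition and linker preserved but contact residues out of register. Evidence covers only one protein, so they should first confirm that scrambled-tail and unfused enzymes cleave equally on the scaffold.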